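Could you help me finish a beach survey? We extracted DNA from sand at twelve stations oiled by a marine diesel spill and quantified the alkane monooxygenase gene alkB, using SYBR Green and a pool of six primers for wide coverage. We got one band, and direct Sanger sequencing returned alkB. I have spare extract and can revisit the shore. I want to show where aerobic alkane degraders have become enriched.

What stands out is six primers paired with a dye that reports any double-stranded product. In sand DNA, that pool may copy many unrelated genes of similar length, each too rare to disturb a Sanger trace. Your counts could therefore be too high despite both checks.

First, collect comparable unoiled sand from the same shore and assay it identically. Stations near that background cannot be called enriched.

Next, deep-sequence products from high, low and unoiled stations. Put adapters on all six primers and preserve their ratios. Merge, filter and cluster the reads at roughly 97% identity, then search a general nucleotide database so unrelated genes can be recognised. Screen for 70% identity and coverage against known alkB, inspect annotations, and confirm candidates in a tree with verified references and a related outgroup.

Multiply each count by its target share of filtered reads, first excluding and then including unresolved reads as target. This only tests sensitivity, because library preparation shifts proportions. If the share is low or enrichment vanishes, redesign around confirmed local alkB and retest.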